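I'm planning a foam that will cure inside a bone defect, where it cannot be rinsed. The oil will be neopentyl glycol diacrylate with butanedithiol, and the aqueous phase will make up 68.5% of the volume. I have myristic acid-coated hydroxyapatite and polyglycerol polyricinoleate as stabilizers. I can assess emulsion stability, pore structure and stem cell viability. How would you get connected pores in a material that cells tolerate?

You have particles and surfactant in the same emulsion, which makes their order of addition important. The natural move is to combine them up front, but that gives no stable emulsion, while surfactant added after all the water leaves closed pores. Both failures rest on preliminary observations.

Start with 8.5 wt% particles in the monomers. Divide the water into three and shake in the first two portions individually, using 25-second bursts. Now add 2.5 wt% surfactant, cut with an equal mass of butanedithiol, and shake in what remains. The resulting emulsion is stable and cures with modest interconnection.

That loading is a compromise. Dropping to 5% opens the foam further at the expense of attachment and viability, and 12% closes it. The surfactant also shrinks pores and costs a little viability.

Results aren't uniform between labs, so test surfactant at the beginning, before the last portion and at the end, with equal dose, dilution and mixing. Image fractured samples and seed unwashed ones. Take forward the simplest order that resists separation, shows windows and supports your cells.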